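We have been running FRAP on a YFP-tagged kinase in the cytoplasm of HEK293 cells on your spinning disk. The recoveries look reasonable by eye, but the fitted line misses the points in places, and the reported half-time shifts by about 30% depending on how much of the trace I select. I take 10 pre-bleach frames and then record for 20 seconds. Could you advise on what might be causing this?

Most likely the model does not match the recovery. A single exponential, the usual default, describes diffusion poorly, and a kinase often has both free and bound pools. The fit then compromises between the fast rise and slow tail, so the half-time depends on the window you select.

I would work through these in order:

1. Check the model by plotting residuals against time. A wave repeated across cells indicates a mismatch. Try a diffusion model, such as Soumpasis for a circular spot, and add a binding component only if the pattern remains.

2. Check that you reach a plateau. If the trace is still rising at 20 seconds, the endpoint and half-time are poorly constrained. Record a few cells for 60 to 120 seconds, imaging every 50 to 100 ms initially and about once a second afterwards.

3. Correct for imaging losses, which can flatten the tail or make it sag. Subtract background, divide by whole-cell intensity at each time point, and normalize to the pre-bleach value.

4. Allow for YFP's reversible dark states. Ten pre-bleach frames may not let the signal settle, so take about 50 at low power and normalize to the stable portion. Some bleached YFP can also recover spontaneously, mimicking a fast component.

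The quickest diagnostic is to repeat the acquisition without the bleach pulse. Any drift points to imaging losses or movement, while a flat trace leaves the model and recording length as the main suspects. Bleaching an entire small cell then tests reversibility, since any rapid recovery cannot come from diffusion.

To choose a model, double the spot diameter. Diffusion-limited recovery slows roughly fourfold, whereas binding-limited recovery barely changes.

You are in good shape when the residuals are flat and trimming the last quarter of the trace moves the half-time by less than about 10%. If no simple model achieves that, read the half-time directly from the corrected curve, using the same plateau window and spot size for every cell.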